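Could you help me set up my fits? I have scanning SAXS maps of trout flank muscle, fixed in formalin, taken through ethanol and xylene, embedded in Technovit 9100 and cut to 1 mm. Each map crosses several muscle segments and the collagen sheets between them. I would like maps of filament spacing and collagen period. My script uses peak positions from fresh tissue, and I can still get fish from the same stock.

Move your muscle windows first, and be prepared to lose the collagen map. In this resin, collagen peaks can vanish despite the tissue's toughness, while the myofibril (1,0) and (1,1) peaks survive, broadened, at about 1.4 times their native q. Your current windows would miss them.

1. Measure fresh trout muscle and divide its peak positions by 0.7. Values near 0.17 and 0.30 nm⁻¹ suggest starts around 0.25 and 0.43 nm⁻¹.
2. Refine these on summed equatorial sectors, then fit two Gaussians plus background per pixel with generous bounds.
3. Confirm a position ratio near √3 and scattering perpendicular to the fibres. Report d = 2π/q as altered by processing.
4. Fit collagen only if summed meridional profiles show orders at q = 2πn/D, with D around 64–67 nm. Missing peaks do not mean missing collagen. A piece withdrawn just before embedding will help locate any loss.

For the collagen period, prepare another piece in formalin alone. These expectations rest on limited bovine evidence, so check them on one trout map before fitting the rest.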